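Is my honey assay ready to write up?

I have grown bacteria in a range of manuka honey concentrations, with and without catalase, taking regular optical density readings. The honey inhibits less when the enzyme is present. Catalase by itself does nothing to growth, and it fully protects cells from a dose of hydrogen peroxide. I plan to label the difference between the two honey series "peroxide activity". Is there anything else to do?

Yes, test methylglyoxal (MGO) alone. Catalase can also weaken this manuka component's effect, inflating your "peroxide activity", and your controls cannot detect that. Run artificial honey with matching MGO at identical dilutions, with and without catalase. Compare growth delays against the corresponding broth controls over 24 hours, since sub-inhibitory manuka mostly extends lag. If catalase recovers P hours in honey and R in the MGO control, peroxide accounts for roughly P − R to P hours. Claim it only if P clearly exceeds R. This adjustment is unvalidated, so measure peroxide directly too.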